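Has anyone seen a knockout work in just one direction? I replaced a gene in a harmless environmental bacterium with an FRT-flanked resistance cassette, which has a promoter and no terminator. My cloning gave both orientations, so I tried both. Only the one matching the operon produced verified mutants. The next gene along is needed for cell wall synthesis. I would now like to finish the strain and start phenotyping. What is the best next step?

The usual next move is to flip out the marker and leave a tidy in-frame scar. Keep your cassette instead. Recovery in only one orientation points to an effect on neighboring genes, and the cassette's promoter may now be driving your essential cell wall gene. Excision would take that promoter away.

An in-frame scar offers no guarantee. It maintains translational coupling, but cannot replace an internal promoter or stabilizing RNA region lost with the target. Remaking the deletion without a marker could likewise return nothing but wild type.

Freeze the strain, and make sure your verification excludes both leftover vector and a second intact target copy. Sequence the junction to confirm the next gene's ribosome-binding site and start codon. Then compare downstream RNA with wild type, since expression could be too high or too low. Accept a phenotype only when the deleted gene alone, supplied in trans, corrects it.

The promoter explanation is plausible but has little direct evidence behind it. You can test it by expressing the downstream genes elsewhere and seeing whether the unmarked allele is then recoverable.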